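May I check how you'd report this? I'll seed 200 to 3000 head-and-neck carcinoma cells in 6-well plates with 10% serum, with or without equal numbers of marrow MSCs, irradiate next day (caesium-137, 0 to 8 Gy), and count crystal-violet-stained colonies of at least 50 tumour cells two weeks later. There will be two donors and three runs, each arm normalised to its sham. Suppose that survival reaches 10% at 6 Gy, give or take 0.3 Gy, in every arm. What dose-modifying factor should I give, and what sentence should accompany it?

Your factor is the dose giving 10% survival with MSCs divided by that without, so 6/6. Independent uncertainties of 0.3 Gy give roughly ±0.07.

Crystal violet also stains MSCs, which could inflate counts, but their loose fibroblastic colonies are usually distinguishable from compact carcinoma colonies, and you are scoring tumour cells only. Miscounting is unlikely to produce agreement across both donors.

The plastic and medium also set how much interaction you test. Your MSCs start roughly 0.5 to 2 mm apart, with their secretions diluted into medium already rich in serum growth factors. Protection requiring close three-dimensional contact would have little chance to appear. That limits extrapolation to tumours, but it doesn't bias the factor measured here or give you evidence of a hidden effect.

I would report a dose-modifying factor of 1.0, approximately ±0.07, taking the final confidence interval from your paired runs. The sentence could read: "Marrow MSCs from two donors, co-seeded 1:1 in low-density monolayer culture with 10% serum, did not detectably alter the clonogenic radiosensitivity of these carcinoma cells (dose-modifying factor 1.0 at 10% survival; D10 of 6.0 ± 0.3 Gy in all arms)."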